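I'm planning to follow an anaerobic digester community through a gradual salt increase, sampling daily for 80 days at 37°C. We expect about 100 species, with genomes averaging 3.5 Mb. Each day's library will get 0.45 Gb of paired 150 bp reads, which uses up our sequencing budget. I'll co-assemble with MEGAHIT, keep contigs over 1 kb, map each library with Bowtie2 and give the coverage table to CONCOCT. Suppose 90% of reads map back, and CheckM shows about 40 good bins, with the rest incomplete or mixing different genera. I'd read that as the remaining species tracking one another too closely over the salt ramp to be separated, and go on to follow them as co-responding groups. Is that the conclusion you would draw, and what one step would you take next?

A single salt ramp could make many species rise and fall together, but would I get the same bins without that? The total is 36 Gb over about 350 Mb of genomes, or roughly 100-fold coverage, so an average member should assemble. Digesters are usually uneven, though. A species at an illustrative 0.1% of the DNA gets only tenfold coverage overall and may assemble in short pieces. Does 90% mapping reassure me? It excludes wholesale assembly failure, but it counts reads, and forty abundant species could supply nearly all of them.

Then there is what CONCOCT actually sees. Each day provides only 1.3-fold coverage of an average genome, which is about four read pairs on a 1 kb contig, and about 0.4 for that rarer species. Eighty samples help, but short contigs from rare organisms will still have very noisy profiles. Species with different salt responses could therefore land in one bin.

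Do the mixed genera favour real co-response? CONCOCT also uses tetranucleotide composition, which often separates genera on long contigs but is noisy on short ones, so mixing fits weak data at least as well. Strain variation could fragment assemblies, but explains mixed genera poorly. And I can't use a mixed bin's smooth trajectory as evidence, since averaging unrelated contigs also gives a smooth curve.

So I would not call these co-responding groups. I'm confident the result doesn't establish that, while sparse coverage is only my leading suspect. My next step would be to profile the leftover organisms independently of their bins, using contigs that carry a single-copy marker such as rpS3 and summing their existing read counts over windows of about eight days, with counting errors attached. That costs no sequencing and should preserve a gradual response. Only taxa whose well-measured curves agree would be grouped, and those with too few reads would stay unresolved.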